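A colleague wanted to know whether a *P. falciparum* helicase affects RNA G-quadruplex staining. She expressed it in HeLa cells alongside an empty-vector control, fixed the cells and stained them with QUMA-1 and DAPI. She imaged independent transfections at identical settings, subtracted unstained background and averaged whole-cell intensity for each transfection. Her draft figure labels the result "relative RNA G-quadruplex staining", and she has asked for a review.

Images like these arise because QUMA-1 becomes much more fluorescent on binding quadruplexes, and a whole-cell measurement sums that light wherever it originates. Its meaning therefore depends on what the dye binds in the cell being imaged. In fixed *P. falciparum*, limited evidence indicates that much of the light is nuclear and DNase-sensitive, so totals overstate RNA and need nuclease controls before interpretation. Other small cells with guanine-poor transcriptomes might share that difficulty.

Here, only the helicase comes from the parasite. The stained cells are HeLa, a human line in which QUMA-1 is RNA-selective, so the parasite's staining behaviour gives no reason to reinterpret her measurements.

Her analysis can go ahead as drafted. She should divide each background-subtracted mean by its matched empty-vector mean and show the ratios with their uncertainty, keeping the transfection as the unit of replication. The axis label is appropriate. The legend should mention that the cells were fixed, since this staining does not establish how much RNA was folded during life.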